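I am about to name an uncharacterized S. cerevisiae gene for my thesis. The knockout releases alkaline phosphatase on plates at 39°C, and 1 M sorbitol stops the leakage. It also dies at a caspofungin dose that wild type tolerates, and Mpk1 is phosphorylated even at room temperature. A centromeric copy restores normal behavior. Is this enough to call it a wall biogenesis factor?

Hold off on the name, because you have shown only constitutive wall stress. A cell swollen with retained glycerol can behave identically while having a fortified wall. Sorbitol eases its pressure, and caspofungin removes the reinforcement it needs. Your plasmid would rescue either defect. I would run three experiments.

1. Put washed log-phase cells in water at an A600 near 0.7 with 150 µg/ml Zymolyase 20T. Track the fraction of starting absorbance beside wild type, and include tubes without enzyme to reveal lysis from water alone.
2. Measure internal glycerol in unstressed cultures, corrected for density. Include fps1Δ to show what a severalfold excess looks like.
3. Remove GPD1 and GPD2 together from your knockout, since one deletion may not suffice, and rescore all three phenotypes.

Quick digestion, ordinary glycerol and no rescue would support your name. Slow digestion, excess glycerol and rescue would point to glycerol homeostasis, with Fps1 export the next thing to examine. Insist that the results agree, because a faulty wall can also remodel and resist the enzyme.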